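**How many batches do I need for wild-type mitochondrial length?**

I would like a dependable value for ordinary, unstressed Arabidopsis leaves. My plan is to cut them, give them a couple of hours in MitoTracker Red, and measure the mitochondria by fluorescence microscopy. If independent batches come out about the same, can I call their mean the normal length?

Switch to unstained plants expressing a mitochondrial reporter, such as SHMT-roGFP2, and mount and image each leaf in under four minutes without soaking it.

Mitochondria in cut Arabidopsis leaves measure longer after that two-hour stain than in unstained reporter leaves. No number of batches will expose this, because they all get the same treatment and can agree on an inflated value. We don't yet know whether the dye or the soak does it, but fresh reporter tissue escapes both. Spend your replicates on those leaves and report their mean.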